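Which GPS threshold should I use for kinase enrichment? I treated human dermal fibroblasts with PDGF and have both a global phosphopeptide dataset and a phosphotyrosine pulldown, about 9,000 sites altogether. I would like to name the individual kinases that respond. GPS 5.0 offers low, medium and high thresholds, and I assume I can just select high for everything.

Predicted substrate sets become more similar when a cutoff strips away their unshared sites proportionally faster than their shared ones. GPS 5.0 tyrosine models behave this way, so "high" blurs even distantly related kinases. Its serine/threonine models separate as you would expect. Begin with low for tyrosine and high for serine/threonine.

To confirm, score one reference proteome and retain known phosphosites. Apply false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Within each class, calculate pairwise Jaccard indices (intersection over union) and tally the kinases with a partner at around 0.5 or above. Use the threshold with the smallest tally that leaves acceptable coverage, and name any remaining clusters as groups.

The reversal might reflect top scores piling onto familiar sites, but that is not established. Bin sites by how many databases list them, then compare high-threshold kinase counts between neighbouring bins with Kolmogorov-Smirnov tests. An upward trend suggests study bias. You can also drop the most connected sites and see whether overlap falls. Remember that distinct sets can still be wrong.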